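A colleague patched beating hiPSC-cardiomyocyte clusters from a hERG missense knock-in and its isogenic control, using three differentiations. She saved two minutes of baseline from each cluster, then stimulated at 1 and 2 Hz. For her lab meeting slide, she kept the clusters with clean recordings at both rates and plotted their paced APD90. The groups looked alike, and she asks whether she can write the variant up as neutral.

Paced values come only from clusters that follow the stimulus, and from beats triggered before diastolic drift finishes. Requiring 2 Hz capture selects against long APDs, while early triggering probably erases voltage differences that affect APD.

She should restore every cluster captured at 1 Hz and report capture fractions. She should also analyse ten or more stable baseline beats for spontaneous APD90, upstroke velocity and voltage just before the upstroke, comparing similar cycle lengths if rates differ. Masking is not guaranteed, but she needs both APD90 comparisons, corrected for two tests, before concluding anything.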